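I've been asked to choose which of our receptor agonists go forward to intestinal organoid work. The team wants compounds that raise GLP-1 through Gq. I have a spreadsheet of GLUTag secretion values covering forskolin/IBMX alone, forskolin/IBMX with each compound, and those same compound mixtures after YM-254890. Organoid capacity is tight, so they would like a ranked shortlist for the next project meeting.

The standard move would be to rank compounds by how much secretion YM removes, but that could reward compounds that never use Gq. YM depresses the forskolin/IBMX response of GLUTag cells on its own, even at 100 nM. As simple arithmetic, losing a third of overall release would bring an intact 50% boost back to the control level and look like complete blockade.

This sheet has no wells with just stimulus and YM, so I can't separate those explanations. Adding them would help, though dividing by a badly depressed control would still leave a shaky ranking.

I'll therefore request a rerun on 300 nM PMA, a protein kinase C activator whose secretory response YM leaves intact. It needs basal, PMA and PMA-plus-compound wells, each with vehicle or YM, in receptor-expressing and control cells. After checking that PMA is spared and agonist calcium signals are blocked, I'll calculate each compound's percentage gain over its treatment-matched PMA wells.

Compounds whose gain reproducibly shrinks make the shortlist. Any that work only on forskolin/IBMX stay provisional until we have genetic confirmation.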